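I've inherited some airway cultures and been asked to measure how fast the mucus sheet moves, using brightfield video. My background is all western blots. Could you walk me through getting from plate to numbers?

You'll film specks carried by the mucus and measure how far they travel per second. I'm assuming these are air-liquid interface inserts.

1. Check for beating cilia, usually well developed after four weeks at the interface. Keep the top unwashed before imaging, since washing removes the mucus.
2. Let the plate settle for 10 minutes on a 37 °C stage, with the lid on to prevent drying.
3. At 10×, focus on drifting debris just above the flickering cilia. Partly closing the condenser improves contrast.
4. Record 20 seconds at 10 frames per second in five preset fields per insert, using three inserts per condition. Keep distance from the centre consistent, because mucus often swirls.
5. Photograph a stage micrometer, then enter pixel size and frame interval in Fiji.
6. Follow 10 to 20 specks per movie with Manual Tracking, which needs its own calibration entered, or automate with TrackMate.
7. Take the median speed per field, then average per insert. Inserts are your replicates within each donor.

Expect roughly 10 to 100 µm/s, with neighbouring specks moving together. If there are no specks, add a few microlitres of dilute 2 to 3 µm beads. If cilia beat but nothing travels, wash with warm PBS for 10 minutes and retry the next day. Always keep the time since washing constant.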